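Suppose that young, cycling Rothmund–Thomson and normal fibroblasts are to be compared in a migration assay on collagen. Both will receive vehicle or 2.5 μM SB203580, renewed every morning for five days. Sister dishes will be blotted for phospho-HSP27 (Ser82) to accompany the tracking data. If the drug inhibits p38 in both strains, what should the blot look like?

Exhaustion of the drug over five days is the obvious concern, but daily renewal deals with it. Less obvious is that one enzyme's activity is being inferred from another enzyme's product. When that product has several possible sources, shutting off one need not deplete it in every kind of cell.

Here p38 acts through MK2, and MK2 is only one of the kinases able to phosphorylate Ser82. A surviving band could thus be mistaken for surviving p38 activity, and any change in migration wrongly put down to an off-target effect.

Which strain is affected cannot be deduced. Limited observation indicates that the normal band should weaken, whereas the Rothmund–Thomson band may start stronger and not weaken at all, despite successful inhibition. The mechanism is unknown.

The sister dishes should therefore be probed for total MK2, the direct substrate, on a gel that separates 45–50 kDa well. Require a doublet in each strain's vehicle lane. Inhibition is confirmed when the treated lane lacks the slower, activated band and retains the faster one, regardless of phospho-HSP27.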